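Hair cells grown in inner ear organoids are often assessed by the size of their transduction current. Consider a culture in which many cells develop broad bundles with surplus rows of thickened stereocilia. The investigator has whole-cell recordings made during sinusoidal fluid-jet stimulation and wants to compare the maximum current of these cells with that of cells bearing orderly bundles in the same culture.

A sinusoid measures the maximum only if it can saturate the bundle without harming it. Overgrown bundles may not meet this condition. Moderate flow can leave some rows understimulated, whereas strong flow can separate them before all their channels open. Both errors lower the reading, even when the response seems to level off. The remedy is to keep the oscillation safe and add a steady excitatory deflection.

Each sweep consists of a burst, a step toward the tallest row, and a matching burst. Reasonable trial values are five cycles at 50 Hz, a 100 ms step, and several seconds of recovery. Use preliminary cells to learn the damage threshold and to decide whether the second burst should follow the step or ride on it. Apply that timing to both groups.

In each experimental cell, increase the oscillation under visual control, stopping at a plateau or short of the damage threshold, whichever comes first. With this amplitude fixed, introduce the step at roughly one quarter of the peak drive. Raise it gradually for as long as the second response grows and the bundle remains cohesive.

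Calculate R = I2/I1 from the mean peak-to-peak currents of the second and first bursts, and report all three values for each group. A ratio exceeding one points to current that oscillation alone overlooked. A ratio close to one supports saturation if the peaks are flattened, and a lower ratio suggests adaptation, rundown or damage. Take the largest repeatable response as the estimate, treating it as a lower bound wherever saturation is absent.

The evidence comes from immature inner hair cells of a single mouse mutant, so any benefit in organoids must be established locally. Confirm that paired bursts without a step give no gain, and that channels still close on the negative half-cycle during any held offset. Retest with a small stimulus at the end, and exclude sweeps taken after rows part or current falls permanently. Additional current neither identifies the contributing rows nor proves complete recruitment.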